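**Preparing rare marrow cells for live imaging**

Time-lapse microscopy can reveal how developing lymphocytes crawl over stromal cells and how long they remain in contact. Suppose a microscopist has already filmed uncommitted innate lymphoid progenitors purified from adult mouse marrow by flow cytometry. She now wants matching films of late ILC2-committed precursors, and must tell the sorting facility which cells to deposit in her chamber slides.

Two markers fade at different times along this pathway: α4β7 declines as IL17RB emerges, whereas IL18Rα remains until after ST2 is acquired. Requesting either α4β7⁺ or IL18Rα-low cells would therefore send many of the desired precursors to waste. Ask for live singlets that are Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, whatever their α4β7 intensity. Because support for this sequence is still limited, culture a portion to confirm that it produces mostly ILC2s, and validate the markers afresh before using anything other than healthy adult mouse marrow.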